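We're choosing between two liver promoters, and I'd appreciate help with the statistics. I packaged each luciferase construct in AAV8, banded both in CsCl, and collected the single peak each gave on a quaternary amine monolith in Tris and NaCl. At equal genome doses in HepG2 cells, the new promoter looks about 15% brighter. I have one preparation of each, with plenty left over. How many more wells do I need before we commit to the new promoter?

Extra wells cannot separate a promoter effect from a difference between your two preparations. Each may contain a different share of full capsids with the VP1 N-terminus exposed. These appear to transduce less well, accompany normal capsids through CsCl, and mostly hide in the main peak when magnesium is absent.

First, rerun both stocks with 10 mM MgCl₂ throughout the wash and gradient, since 2 mM has not been validated for AAV8. Load in magnesium-free diluent, work at pH 9.0, and increase NaCl steadily to about 250 mM. Collect the main and late peaks separately, neutralize without delay, and titer both.

Next, calculate each stock's late genome fraction, f. If those particles have relative activity r, they scale its signal by 1 − f(1 − r). That could plausibly account for up to about a 1.2-fold gap, enough to cover yours. Their weakness rests on slim evidence, so measure r yourself.

Finally, compare the promoters using only main-peak material at several matched doses, and repeat with independent preparations. Commit if the advantage persists.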